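An optical instrument cannot tell the target's signal from the colour or glow of its surroundings. When silk is crosslinked with tissue matrix, new bonds are followed by rising fluorescence. The crosslinking reagents also dim the matrix's native glow, possibly by oxidation, so bond formation reads low or even negative.

Similarly, bacteria can lighten a dark medium made from wood while clouding it with cells. Optical density then understates growth, and sterile medium is no guide because it lacks the cells that cause the fading. Both blanks fail because the background moves during the experiment.

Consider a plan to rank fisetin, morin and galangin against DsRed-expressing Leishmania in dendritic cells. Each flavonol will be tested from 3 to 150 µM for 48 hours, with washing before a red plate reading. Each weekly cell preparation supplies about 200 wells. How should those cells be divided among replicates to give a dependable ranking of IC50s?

Before allocating replicates, notice that the substances being varied are fluorescent. A background that follows the treatment recurs in every replicate, so averaging only makes the wrong value more precise. Treated dendritic cells correspond to the matrix and the dark medium, except that their background would rise. Parasites would seem to survive, and the brightest compound might be ranked weakest.

In macrophages, flavonol aglycones can obscure even red tdTomato, from around 30 µM for galangin and fisetin and 75 µM for morin. Retained compound is probably responsible, and neither washing nor blank subtraction can be relied on. Those thresholds rest on thin evidence, and the new cells and reporter need their own check.

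Spend the first preparation on uninfected cells, treated at every dose and washed, and rule out fluorescence wherever they exceed vehicle variation. From each later preparation, reserve cells for chamber slides before adding replicate wells. Stain with Diff-Quik, count amastigotes in 200–500 cells per culture, and rank the compounds by the IC50s from those counts.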